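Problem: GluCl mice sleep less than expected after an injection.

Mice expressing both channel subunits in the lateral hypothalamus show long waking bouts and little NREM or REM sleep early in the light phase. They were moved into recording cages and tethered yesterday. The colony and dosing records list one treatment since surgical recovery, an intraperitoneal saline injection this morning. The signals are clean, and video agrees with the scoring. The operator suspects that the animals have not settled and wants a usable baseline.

Treat this as incomplete habituation. A similar picture can arise after ivermectin at 10 mg/kg intraperitoneally, when the drug itself promotes waking at the expense of NREM and REM sleep and can be mistaken for silencing of sleep-promoting neurons. These animals have had only saline, so that explanation is excluded. A new cage, a cable and handling are all ordinary causes of lost sleep.

1. Check that cables move freely and that no animal shows pain or poor wound healing.
2. Allow several more days in the recording cages under a stable light cycle.
3. Accustom the mice to handling at the planned injection time.
4. Repeat the 24-hour baseline, accepting it once state totals are similar on consecutive days.

No additional drug control is needed to resolve this fault. Dose selection becomes relevant when ivermectin treatment begins. The useful range appears tight, with 5 mg/kg a reasonable first candidate and 2.5 mg/kg possibly inactive. Support for those figures is limited, so at that stage verify undisturbed sleep in β-only mice and silencing in mice with both subunits.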